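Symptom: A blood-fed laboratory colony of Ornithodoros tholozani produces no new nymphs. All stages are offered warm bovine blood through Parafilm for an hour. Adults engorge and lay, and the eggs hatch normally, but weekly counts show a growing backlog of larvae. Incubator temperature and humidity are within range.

The larvae are probably unfed, because they appear too small to feed through membranes. Immerse them in blood instead. At 14–32 days after hatching, place five directly in 100 µL of heparinized bovine blood in a 1.5 mL conical tube at 35°C overnight. Use Borrelia PCR-negative blood no more than a week old. Most larvae survive this. Wash them three times in phosphate-buffered saline, dry them on tissue, and house engorged ones singly in ventilated tubes to moult. The best duration is unsettled, so try a few tubes first and record the hours.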